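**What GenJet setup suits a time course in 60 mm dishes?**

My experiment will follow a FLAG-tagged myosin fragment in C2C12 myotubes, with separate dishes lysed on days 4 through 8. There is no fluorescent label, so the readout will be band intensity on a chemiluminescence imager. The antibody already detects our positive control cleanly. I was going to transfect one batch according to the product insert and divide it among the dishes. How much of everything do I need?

**Accepted answer**

Divide the cells first, then transfect each dish once its monolayer is around 95% confluent. Treating a suspended batch and replating it compromises myotube formation, so weak bands would largely reflect poor differentiation. Plating extra cells will not rescue it.

Start each dish with 600,000 myoblasts. When they are ready, complex 5 µg plasmid with 20 µL GenJet in 500 µL serum-free DMEM for 15 minutes at room temperature. Drain the dish, add a separate 500 µL of serum-free DMEM for coverage, and distribute the complexes dropwise. Allow 20 minutes at 37°C, followed by 3.5 hours with 5 mL warm growth medium added.

After a PBS rinse, feed with 5 mL DMEM containing horse serum (2%), insulin (1 µM), HEPES (25 mM), and GlutaMAX, nonessential amino acids and antibiotic-antimycotic (1% each). Replace it every day.

Inspect each dish in brightfield before lysis, because the imager cannot show fusion or peeling. Expression may plateau near days 7–8, though the evidence is narrow and your time course will settle that for this construct.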